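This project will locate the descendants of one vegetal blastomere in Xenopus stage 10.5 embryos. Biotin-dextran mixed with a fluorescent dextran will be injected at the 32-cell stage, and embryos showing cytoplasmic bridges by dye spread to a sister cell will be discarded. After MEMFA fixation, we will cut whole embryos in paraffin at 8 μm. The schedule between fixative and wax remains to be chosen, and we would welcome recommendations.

Review. Labelling two cells by accident is the familiar risk, and your screening deals with it. In choosing a schedule, note that the specimen is small enough to invite short baths while being packed almost solid. Liquids probably replace each other slowly in such material, leaving remnants that hinder embedding.

Your clone will lie in heavy yolk, where leftover alcohol could bar the paraffin. A schedule based on diameter risks dropping deep labelled cells and biasing the map towards the surface.

I recommend long clearing, even though textbooks warn that xylene embrittles tissue. One laboratory reports better sections of yolky stages this way, and your tracer survives it. Specify 24 hours in 70% ethanol, one hour in absolute ethanol, one in absolute isopropanol, and 12–16 hours in pure xylene at room temperature. Follow with one hour in paraffin at 65°C. Try siblings first, and if their centres are soft, suspect incomplete processing before reducing the xylene.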